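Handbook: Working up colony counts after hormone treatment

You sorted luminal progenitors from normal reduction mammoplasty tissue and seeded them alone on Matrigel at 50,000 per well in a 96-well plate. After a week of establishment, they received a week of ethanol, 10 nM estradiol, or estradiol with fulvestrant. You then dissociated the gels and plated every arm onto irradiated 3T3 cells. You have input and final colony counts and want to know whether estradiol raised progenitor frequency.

Most people would first compare estradiol directly with ethanol, and that is correct here.

1. Note where the fibroblasts were. Inside treatment gels, they raise progenitor frequency themselves and can hide most of a roughly twofold hormone effect. Your densely seeded progenitors, which can persist alone, met 3T3 cells only in the readout.
2. Divide colonies by epithelial cells plated, then divide the estradiol frequency by the ethanol frequency. This gives the hormone's effect on frequency, while yield also requires cell recovery counts.
3. Read the controls as usual. Ethanol near input indicates little background stimulation, and reversal by fulvestrant supports action through the estrogen receptor.
4. Confirm signaling in spare gels after 48 hours in phenol red-free medium with 5% charcoal-stripped serum. Measure PGR, GREB1, H19 and ESR1 after 24 hours of estradiol or ethanol, and consider treatment day seven too. PGR usually rises, but flat PGR and TFF1 alone do not disqualify a culture.
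5. Repeat with further donors, because the evidence is thin and results vary between labs.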